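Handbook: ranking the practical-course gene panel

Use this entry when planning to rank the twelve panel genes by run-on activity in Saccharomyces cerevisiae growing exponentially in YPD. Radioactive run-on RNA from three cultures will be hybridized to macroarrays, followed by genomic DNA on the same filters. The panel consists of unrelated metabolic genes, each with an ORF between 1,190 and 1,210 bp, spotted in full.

Ranking by DNA-normalized signal is the usual approach, and it is unsafe across different ORF lengths, because run-on falls with length more steeply than Pol II ChIP does. These genes share one probe design and essentially one length, so that trend cannot separate them.

1. Divide each run-on signal by its genomic DNA signal, because spots differ in DNA amount and hybridization efficiency.
2. Average the three cultures to reduce noise.
3. Rank the twelve averages as they stand, since they are already comparable.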